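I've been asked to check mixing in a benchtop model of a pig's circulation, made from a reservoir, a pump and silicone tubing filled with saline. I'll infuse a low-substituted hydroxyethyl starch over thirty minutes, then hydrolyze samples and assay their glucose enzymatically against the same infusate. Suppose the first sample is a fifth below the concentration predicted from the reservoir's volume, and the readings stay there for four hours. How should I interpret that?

A shortfall of that size reminds me of real pigs, where the enzymatic assay can run about a fifth below total glucose from the end of infusion onward. The enzyme sees only unsubstituted glucose, and the animals probably cleave and clear the lightly substituted starch first.

My loop holds only saline and starch, though. It has no amylase and nothing that clears one fraction ahead of another. The starch I sample has the same substitution as my standards, so the calibration applies and a total-glucose assay would add nothing useful.

I'll run a known dilution of the infusate with the samples as my ordinary check on preparation. If that comes out right, the low concentration is real. A steady value also makes slow mixing an unlikely explanation.

Next I'll weigh the bag to confirm the delivered dose and calculate the circulating volume as delivered starch mass divided by measured concentration. My prediction may have omitted the fluid in the tubing and pump, or the infused volume itself. I'll accept the enzymatic reading and look for the discrepancy in the dose and volumes.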